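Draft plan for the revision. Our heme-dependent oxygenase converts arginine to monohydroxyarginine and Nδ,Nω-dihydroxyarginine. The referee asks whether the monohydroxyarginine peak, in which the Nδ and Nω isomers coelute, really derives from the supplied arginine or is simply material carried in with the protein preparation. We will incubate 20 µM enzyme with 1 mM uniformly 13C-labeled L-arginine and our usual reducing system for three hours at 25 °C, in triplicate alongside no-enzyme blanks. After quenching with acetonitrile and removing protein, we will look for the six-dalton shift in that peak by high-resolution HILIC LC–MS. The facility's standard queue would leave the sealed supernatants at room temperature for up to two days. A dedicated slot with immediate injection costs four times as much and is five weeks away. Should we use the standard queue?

What matters is whether two days in the vial could change the isotope answer, since the referee is asking about origin and you don't need a yield. After quenching and protein removal, the products sit in aqueous acetonitrile with leftover labeled arginine, some oxygen, spent reducing system and perhaps traces of heme or iron. Hydroxyguanidines can oxidize under those conditions, so some loss is a real risk. However, labeled and unlabeled copies of each isomer will react at essentially the same rate, and their carbon skeletons will not exchange. Decay could shrink the peak, but it would have to be nearly complete to hide the shift, and nothing you describe suggests that.

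The two isomers might decay at different rates, and the dihydroxy product might break down, conceivably feeding the monohydroxy peak. That would compromise a product ratio or an exact labeled fraction. Yet any molecule with six heavy carbons still came from your supplied arginine, and material carried in with the protein cannot acquire them by waiting. Coelution is harmless for the same reason.

Could the wait create a false positive? Residual reductant and oxygen might generate peroxide and oxidize a little arginine, but arginine is fairly resistant, and your no-enzyme blanks will sit just as long and report that background. Citrulline, a likely breakdown product, has a different mass. Natural isotopes contribute essentially nothing six daltons up, and any unlabeled arginine bound to 20 µM enzyme would barely dilute 1 mM labeled substrate.

Immediate injection would therefore buy better preservation of amounts that your reply does not depend on, at four times the price and a five-week delay. Use the standard queue with the design as drafted. I am confident it can answer the referee's question.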